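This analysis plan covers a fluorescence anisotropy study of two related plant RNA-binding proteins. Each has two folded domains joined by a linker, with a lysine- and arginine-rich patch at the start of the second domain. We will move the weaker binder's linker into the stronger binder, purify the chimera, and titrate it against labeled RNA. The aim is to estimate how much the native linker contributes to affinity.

**Construct definition.** Default alignment can count part of a longer donor patch as linker, so that one swap changes two features. In mouse fibroblast reprogramming, an arginine imported this way essentially inactivates an otherwise partly active Oct4 carrying the Oct6 linker. We assume neither that size nor that direction of effect for RNA binding, but careful boundaries cost nothing.

Using structural models, we will open the swap after the first domain's last equivalent residue. Each basic patch will be marked in full, including residues preceding the formal domain boundary. We will align the patches at both ends, allowing a gap within the shorter, and join the last donor residue before its patch to the first residue of the recipient's patch. Length may change. Sequencing will confirm both joins.

**Comparison.** We will fit dissociation constants and report each relative to wild type. Should a boundary residue remain disputed, chimeras containing and lacking it will be titrated alongside wild type over matched protein concentrations. Only the affinity loss common to both will be assigned to the linker.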